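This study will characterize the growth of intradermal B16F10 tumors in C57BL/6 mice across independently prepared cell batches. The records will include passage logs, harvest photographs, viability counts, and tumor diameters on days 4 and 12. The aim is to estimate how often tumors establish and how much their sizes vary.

Batch eligibility will be decided before injection. A batch qualifies only if it remained below 80% confluence throughout culture and always pelleted gray to white. Any culture yielding a black pellet will be replaced from frozen stock, even when it meets the 95% viability requirement. Blackening signals overgrown, dendritic cells that establish tumors poorly yet still score as alive, so including them would confuse culture history with normal variation in growth. Because support for this criterion is limited to one laboratory, diameters will be reported by batch alongside pellet shade.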